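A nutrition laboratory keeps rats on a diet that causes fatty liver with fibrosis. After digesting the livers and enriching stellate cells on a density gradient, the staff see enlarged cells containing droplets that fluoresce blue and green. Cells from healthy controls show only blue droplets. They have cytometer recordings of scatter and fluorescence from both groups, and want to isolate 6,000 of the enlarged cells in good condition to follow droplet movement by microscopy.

Collect green-bright cells with medium side scatter, and leave out the highest scatterers. This follows from how the signals arise.

The detector totals a cell's green light, so glowing droplets and uniformly glowing cytoplasm both register as positive. Fluorescence purity therefore cannot establish intactness. Droplets also scatter light, which makes the most granular events tempting. However, in mouse preparations those mostly emerge opaque, without discrete droplets. Sorting damage is a possible but unproven cause. Since brightness admits both kinds of cell and opaque ones predominate at high scatter, the gate needs a ceiling. Evidence is limited to one mouse model and sorter, so steps 4 and 5 must establish whether rats behave likewise.

1. Fit a 100 µm nozzle and run near 25 psi. Remove debris using logarithmic forward and side scatter, then exclude doublets. A SYTO16-stained aliquot can locate an indistinct cell cloud.
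2. Display logarithmic green fluorescence (488 nm excitation, about 513/26 emission) against linear side scatter, since logarithms compress the bands. Prefer 561 nm scatter to avoid any contribution from droplet fluorescence excited at 488 nm.
3. Place the green threshold above healthy controls and the dim population.
4. Test-sort the medium and high bands separately. Classify 100–200 cells from each as intact, opaque or non-fluorescent, using phase contrast and fluorescence. Calculate f as cells with fluorescence confined to distinct droplets divided by all cells counted.
5. Set the ceiling where opaque cells start to dominate and collect below it, lowering it if too many remain.
6. With recovery r, each event yields f × r intact cells, so obtaining N requires at least N/(f × r) events. Provisionally expect f near one half. If your measured r were 0.8, you would need 15,000 events.
7. Recheck the product and image visibly intact cells that day, because the opaque share grows in culture.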